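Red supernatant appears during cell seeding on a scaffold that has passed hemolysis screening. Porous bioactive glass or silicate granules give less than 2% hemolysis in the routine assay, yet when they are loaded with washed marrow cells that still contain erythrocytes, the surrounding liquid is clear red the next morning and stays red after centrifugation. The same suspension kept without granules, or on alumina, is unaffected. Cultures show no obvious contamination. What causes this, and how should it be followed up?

This is most likely delayed hemolysis that the routine screen is too brief, and usually too dilute, to catch. Reactive silicates keep altering the liquid, so they can pass at one hour and lyse many erythrocytes by morning.

The mechanism is uncertain, but I would suspect alkalinity first. These materials exchange sodium or calcium for protons, and overnight in a small, static volume the pH within the granule bed can exceed 9. Released ions, phosphate uptake or direct membrane damage by the silica-rich surface or fines may contribute, especially without serum.

1. Confirm that the colour is haemoglobin, since alkaline phenol red can mislead. Run granules in medium without cells, and look for peaks near 415, 541 and 577 nm in the seeded supernatant.
2. Repeat the hemolysis screen at the real seeding ratio, with separate tubes for 1 and 24 hours. Give each time its own saline and water controls and cell-free blanks, because cells deteriorate and granules shed particles. Report both, and compare materials at 24 hours.
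3. Measure pH close to the granules at 1, 4 and 24 hours, immediately after removal from the incubator.
4. Incubate erythrocytes overnight with filtered granule extract, the same extract neutralised, and rinsed granules. Rescue by neutralisation implicates pH, while lysis only with granules suggests contact damage or local alkalinity.

For a pH problem, precondition the granules in medium for 24 to 72 hours, changing it daily until it stays below about 7.8, and seed in a larger volume. For contact damage, wash out fines and precoat with serum.

Check nucleated cell viability too, because those cells share the same exposure. Removing erythrocytes on a density gradient clears the colour but leaves the cause. Lysis without fluid exchange does not prove harm in vivo.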